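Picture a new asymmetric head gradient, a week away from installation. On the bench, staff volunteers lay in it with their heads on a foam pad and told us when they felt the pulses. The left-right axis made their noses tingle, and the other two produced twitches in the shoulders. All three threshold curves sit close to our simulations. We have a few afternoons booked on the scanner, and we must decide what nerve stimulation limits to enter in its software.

Spend those afternoons measuring the left-right axis first, with head position confirmed on images. Its scanner threshold can be more than a third below the bench value, even when the simulations match and the other axes roughly hold. A 20% margin would not cover that.

Why this axis? Each centimeter footward can add around 20 mT/m to its threshold. Nobody verified position on that foam pad, and since shoulders block inward movement, errors probably ran outward. Age also raises this threshold most, so senior staff can mislead you.

Recruit 20–30 people across your intended ages, young adults included. Place them in the real RF coil at the deepest working position, and measure the glabella's offset from isocenter on a localizer. At several rise times, raise the amplitude until first sensation. Fit the yes-or-no responses by logistic regression on amplitude, rise time, age, and offset, keeping those who felt nothing. Base your limits on the youngest intended age at full insertion, remembering that half feel stimulation at the median.

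These magnitudes rest on one coil, so repeat at 2 and 4 cm footward to learn your own slope.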